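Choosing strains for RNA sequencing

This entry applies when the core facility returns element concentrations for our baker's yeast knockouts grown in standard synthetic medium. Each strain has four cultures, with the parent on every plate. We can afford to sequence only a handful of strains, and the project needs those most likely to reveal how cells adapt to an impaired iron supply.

1. Include molybdenum in the selection. Ranking by iron can discard the best strains, because high-affinity uptake defects can elevate Mo while Fe, Cu, Co, Mn and Zn stay statistically normal.
2. Confirm a measurable Mo rise in fet3Δ, ftr1Δ, ctr1Δ and the iron-limited parent. Evidence for the Mo-only signature is limited to one screen in synthetic medium.
3. Correct for biomass and plate so that strains are comparable, then score Z = (strain value − reference median) / robust standard deviation.
4. Shortlist Mo above 3.5, Fe below −3.5 or Cu below −3.5. Any one qualifies, because labs differ in which change they see.
5. Prioritize high Mo, alone or with low Fe or Cu. Iron deficiency, whether direct or through copper shortage, is its first explanation.
6. Check glycerol growth with and without added iron or copper, because mitochondrial failure is the leading alternative. Low K and Mn favor it, whereas low Mg, P and Co suggest vacuolar ATPase trouble.
7. Confirm chelator sensitivity, iron-regulon induction and metal rescue before making libraries, since Mo alone proves nothing.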